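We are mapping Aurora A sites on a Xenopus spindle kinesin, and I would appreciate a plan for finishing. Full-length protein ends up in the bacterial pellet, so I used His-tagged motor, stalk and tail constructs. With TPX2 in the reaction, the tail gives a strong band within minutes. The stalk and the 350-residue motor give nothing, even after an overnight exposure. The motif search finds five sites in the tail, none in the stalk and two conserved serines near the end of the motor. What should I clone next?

Clone smaller pieces around those two motor serines first. Bacterially made motor constructs can fold poorly, and a blank one may contain a stretch that is phosphorylated efficiently on its own. The evidence for this is limited, but a side-by-side assay will show whether it applies here.

Make a roughly 200-residue construct spanning both serines, plus a roughly 120-residue subfragment that retains them with their neighboring residues. You do not need a working motor, so place the boundaries in loops inside it. Record the soluble fraction of each.

Assay both with Aurora A and TPX2, controlling with dead kinase, the tag alone and a reaction lacking substrate. Subtract background and normalize per mole. One reproducible, kinase-dependent positive is enough to advance the motor region. If neither labels, trim or shift them, and park the region only once short, soluble versions have failed.

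If the motor region is positive, give its serines the same priority as conserved tail sites, even if the tail is far brighter. Confirm them with alanine mutants, check native kinesin in case trimming exposed them artificially, and test alanine and glutamate versions for rescue.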